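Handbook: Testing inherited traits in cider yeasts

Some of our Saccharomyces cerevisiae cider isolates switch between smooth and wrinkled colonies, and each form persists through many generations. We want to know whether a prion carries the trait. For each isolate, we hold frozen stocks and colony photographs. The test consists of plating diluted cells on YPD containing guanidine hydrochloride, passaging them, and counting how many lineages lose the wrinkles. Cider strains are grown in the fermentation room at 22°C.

The usual recipe calls for 3 mM guanidine, but that dose owes its safe reputation to work at 30°C. Near 22°C, it can slow wild-type yeast or stop colonies from forming, leaving nothing to passage. The evidence is qualitative and comes from a few laboratory strains, so check each isolate as follows.

1. Move the treatment to 30°C if the isolate and trait allow it. This is the simplest remedy, and you can still score wrinkling at 22°C afterward. Otherwise, use the warmest suitable incubator setting.

2. Before treating below 30°C, spot serial dilutions of the isolate and a laboratory wild type on 0, 0.5, 1, 2 and 3 mM at that temperature. Include your working cell density, because a streak may grow where sparse cells fail.

3. Put wild type on the same batch of plates at 30°C. Normal growth there argues against a pouring error.

4. Record colony sizes at matched times and continue incubating, since late colonies distinguish delay from failure. Divide dilution-corrected counts with drug by those without to obtain relative plating efficiency.

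5. Take the highest dose that reliably yields isolated colonies, and passage a prion-bearing reporter on it through single colonies. Score curing on drug-free medium beside an untreated control. An inadequate dose could make a prion trait look incurable. Count only periods of growth as treatment, because curing requires division.

6. If no dose allows both growth and curing, express dominant-negative Hsp104 transiently. This removes Hsp104-dependent prions without the drug.

7. When comparing sensitivity, divide each isolate's treated growth by its untreated growth and compare with the wild-type ratio at the same temperature. Reduce the dose if wild type barely grows. Guanidine has other effects, so attribute a growth defect to Hsp104 only if deleting HSP104 reproduces it without drug.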